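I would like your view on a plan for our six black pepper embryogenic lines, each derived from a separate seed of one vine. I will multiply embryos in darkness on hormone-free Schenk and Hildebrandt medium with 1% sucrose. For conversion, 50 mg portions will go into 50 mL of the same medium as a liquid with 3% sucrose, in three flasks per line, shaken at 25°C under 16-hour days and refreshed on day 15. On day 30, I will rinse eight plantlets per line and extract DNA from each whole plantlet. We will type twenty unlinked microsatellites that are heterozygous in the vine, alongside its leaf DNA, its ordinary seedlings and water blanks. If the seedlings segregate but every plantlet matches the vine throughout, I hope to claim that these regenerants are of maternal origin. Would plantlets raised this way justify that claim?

Your claim depends on how hard it would be for a sexually produced embryo to show the vine's genotype. Black pepper commonly self-pollinates, so an absence of foreign alleles would prove little. However, a selfed embryo has only a one-in-two chance of remaining heterozygous at each locus, and across twenty unlinked loci that becomes about one in a million. Segregation in the ordinary seedlings would confirm that these markers really do separate in this vine's offspring.

Could maternal DNA supply the alleles that a sexual plantlet lacked? Seed coat and perisperm are maternal, and a whole-plantlet extract includes anything stuck to the surface, so this would matter for an embryo picked straight off the seed. Yours will have been multiplied, transferred in 50 mg portions into 50 mL of liquid, grown for thirty days with a medium change, and rinsed. Any remnant should be tiny beside the plantlet's own DNA. To mislead you, it would have to restore a convincing second allele at about ten loci in every plantlet of a line. Stray DNA in the reagents faces the same difficulty and should also appear in the water blanks.

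Embryos can fuse in shaken culture, but each flask holds one line from one seed. Fused copies of a sexual embryo would still lack the same alleles. Mutation during culture might alter an occasional microsatellite, which would spoil a true match far more readily than create a false one. Nor can the changes in sucrose and lighting restore alleles lost at meiosis.

So yes, a complete match would justify calling these regenerants maternal in origin, with high confidence. It would not identify the tissue that produced them or show that their whole genomes were unchanged. The forty-eight plantlets also represent six independent origins, so the finding belongs to those six lines. Raise and type them as you have planned.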